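The contents of a compartment are a balance between gains and losses, and a change in losses is easily mistaken for a change in gains.

Pharmacologists meet this when measuring uridine uptake through one transporter by mass spectrometry. Blocking the other transporters more thoroughly ought to lower the background, yet control cells can end up holding more uridine. Possibly the blocker closes an exit, trapping even the cells' own supply.

Plant biologists meet the reverse. A tagged protein sent into peroxisomes can deliver plenty of RNA cargo while being almost undetectable there itself, perhaps because it is destroyed or exported after arrival. Neither explanation is proven, but in both cases abundance is a poor guide to entry.

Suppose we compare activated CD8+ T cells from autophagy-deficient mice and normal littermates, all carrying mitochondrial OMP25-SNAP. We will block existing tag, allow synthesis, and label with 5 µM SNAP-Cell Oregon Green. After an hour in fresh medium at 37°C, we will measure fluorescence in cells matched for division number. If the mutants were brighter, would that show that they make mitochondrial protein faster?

These groups may differ in disposal as well as manufacture, and one endpoint merges the two. The mutants resemble the cells that seem to trap uridine, while normal cells resemble the peroxisomes that seem to lose their protein. Here the route of loss is established: mitophagy delivers labeled protein to lysosomes. Mutants could thus be brighter with no increase in synthesis, and we would wrongly announce that autophagy restrains production.

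Almost all normal activated CD8+ T cells acquire the green label, but a subset loses it between about 30 minutes and two hours at 37°C. The warm hour is really a degradation chase. Compare genotypes immediately after two or three cold washes, subtracting tag-negative background and remembering that even this reading reflects earlier turnover. Then chase both with 20 nM bafilomycin A or vehicle, reading at 30, 60 and 120 minutes. If clearance contributes, the gap should widen with time, and the drug should narrow it, though not necessarily close it.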